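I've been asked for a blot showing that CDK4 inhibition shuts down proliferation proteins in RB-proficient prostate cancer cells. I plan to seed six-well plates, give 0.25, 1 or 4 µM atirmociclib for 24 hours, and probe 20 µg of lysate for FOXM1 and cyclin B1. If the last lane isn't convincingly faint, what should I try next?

My instinct is to add more drug, but that assumes that a blocker does just one thing at every dose. As concentration climbs, it can reach other processes feeding the same measurement, and their effects get booked to the named target. Catalase, added to honey to destroy peroxide, also weakens the antibacterial action of methylglyoxal, so peroxide can get too much credit.

My second process would be the kinases that act later in the cycle. Cells stopped in G1 have little FOXM1 or cyclin B1, while cells in G2/M have plenty. I could mistake a darker lane for insufficient inhibition and escalate in the wrong direction.

Atirmociclib can lower E2F targets at middle doses and let several partly return at 4 µM, probably because it reaches other CDKs and cells collect in G2/M. So I'll look up its whole CDK profile and run replicate twofold dilutions downward from 4 µM to find the trough. At each dose I'll measure DNA content, RB phosphorylation and growth, with an RB-deficient line alongside. For the figure, I'll choose a dose that gives G1 arrest and low RB phosphorylation while sparing that line.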